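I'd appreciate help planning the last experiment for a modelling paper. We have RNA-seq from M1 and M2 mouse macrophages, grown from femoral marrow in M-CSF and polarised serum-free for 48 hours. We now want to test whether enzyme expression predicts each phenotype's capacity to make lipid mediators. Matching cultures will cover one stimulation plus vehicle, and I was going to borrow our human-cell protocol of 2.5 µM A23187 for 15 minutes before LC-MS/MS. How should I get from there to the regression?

What catches my eye is a human-cell protocol being applied to mouse marrow-derived macrophages. Ionophore can drive these cells only weakly, so your regression could suggest that expression fails to predict capacity when the enzymes were simply underused.

Switch to sterile-filtered Staphylococcus aureus-conditioned medium, which should give considerably more output through COX and the 5-, 12- and 15-LOX routes. Using one lot, dose it at 1% v/v in PBS plus 1 mM calcium chloride for 3 hours at 37 °C. The vehicle is 1% uninoculated broth. Stop the supernatants in twice their volume of ice-cold methanol with deuterated standards, and extract as usual.

Results elsewhere have been mixed, so try one culture first. Look for protein-normalised stimulated-to-vehicle ratios well above one, healthy cells and a clean cell-free blank.

Then regress log stimulated amounts on expression, accounting for sex and mouse. Describe the outcome as capacity under this stimulus, since expression can shift over three hours. Also inspect Alox12 and Alox15 before using them as predictors, because they may be undetectable even in M2 cells.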